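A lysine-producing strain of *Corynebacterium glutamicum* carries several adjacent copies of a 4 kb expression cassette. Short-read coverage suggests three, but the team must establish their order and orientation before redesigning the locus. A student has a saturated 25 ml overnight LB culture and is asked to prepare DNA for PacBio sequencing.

**Will routine extraction do?**

Probably not. Beads can leave 2–8 kb fragments, shorter than the array, while detergents alone may release nothing.

**What should she do?**

Resuspend the pellet with 30 units of Zymolyase 100T in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Incubate at 50°C for 30 minutes, then 37°C for 3 hours. Gently phenol-chloroform extract and precipitate.

**Why use a yeast enzyme?**

Its glucan target is absent, but the preparation also contains protease, which may help. Evidence is thin, so confirm roughly 20 kb on a gel.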